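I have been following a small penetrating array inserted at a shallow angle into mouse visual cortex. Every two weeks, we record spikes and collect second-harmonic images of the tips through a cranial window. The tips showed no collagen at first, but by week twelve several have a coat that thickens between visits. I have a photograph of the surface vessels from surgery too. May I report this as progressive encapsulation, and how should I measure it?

Report it as progressive encapsulation, and measure coat thickness at each tip on every visit. Keep imaging settings and the threshold rule consistent, check that the window stays clear, and pair each measurement with that day's spikes.

Matching vessels to a surgical photograph matters after explantation, when native pia may have been pulled over the tips and can pass for scar. Your images come through a window with the device still implanted, and they show collagen accumulating in place. Removal cannot have put it there, so you need no vessel overlay.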